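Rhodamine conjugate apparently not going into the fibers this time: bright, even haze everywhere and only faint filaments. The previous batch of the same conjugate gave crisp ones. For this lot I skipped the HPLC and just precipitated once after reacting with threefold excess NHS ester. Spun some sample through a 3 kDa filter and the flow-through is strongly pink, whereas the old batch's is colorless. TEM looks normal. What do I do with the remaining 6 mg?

Repurify it, ideally by HPLC. The pink flow-through, against a colorless one from the old batch, points to leftover free rhodamine. Your excess leaves at least two equivalents of dye, and one precipitation can carry down plenty. The conjugate is probably entering the fibers normally, with the haze hiding it.

Run a few micrograms on analytical HPLC or LC-MS beside the old batch, monitoring 214 nm and about 550 nm. This confirms free dye and shows whether the coupling worked. Then choose your cleanup:

- Use your previous method on a semipreparative column if you can, typically C18 or C4 with water/acetonitrile and 0.1% TFA, or dilute ammonium hydroxide on a compatible column for an acidic peptide. Inject about 0.5 mg first and the rest in two or three runs. Check fractions by mass, since the dye is pink too and mixed isomers can give two product peaks.
- Without HPLC, try Sephadex LH-20 in methanol or DMF, provided the conjugate dissolves and is substantially larger than the dye. It should elute first.
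- For a quick rescue, dilute and reconcentrate on the 3 kDa filter five or more times, until the filtrate is barely fluorescent. Dye lodged in assemblies can survive this, and any unlabeled peptide stays too.

Keep every fraction until you have located the product, and expect well under 6 mg back, since some of that weight is dye. Lyophilize, store dark at -20 °C, and set the doping level by absorbance. Stocks made by weight from this lot contained less conjugate than you thought, which would also make the filaments faint.

Finally, repeat the filter test and image beside the old batch at identical settings. If the haze is gone but the filaments remain dim, check for unlabeled peptide. If LC-MS shows mostly unreacted material, recover it and relabel with 1.2 to 1.5 equivalents of fresh ester in dry DMF with DIPEA, followed by HPLC.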